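GenoLyse, a quick alkaline lysis kit, gives DNA fit for Illumina sequencing from primary Mycobacterium tuberculosis liquid cultures, when followed by ethanol precipitation and bead clean-up. With uncontaminated, DNase-treated cultures and Illumina DNA Prep, expect about four-fifths of reads to map, much as with conventional CTAB extraction but without its overnight steps. Rejecting the kit because tagmentation needs double-stranded DNA would therefore discard a working method. How far this lysis denatures the DNA isn't established, so don't conclude that denatured DNA can be tagmented.

Success with one lysis reagent doesn't vouch for another. FluoroLyse works with the same clean-up, but extracts made with Xpert sample buffer and heat fail library preparation after either precipitation or CTAB purification, even when yield is high. The reason is unknown. Avoid that buffer for this purpose.

GenoLyse suits laboratories already using it for line probe assays. If choosing afresh, prefer InstaGene resin with mechanical homogenisation, followed by bead clean-up. It also sequences well, extraction takes under 90 minutes, and it is better overall once time and cost count.

For GenoLyse, use these working amounts and keep the steps together, since it isn't established which can be dropped.

1. Start with heat-inactivated, washed, DNase-treated cells from 5 mL of culture.
2. Follow the kit instructions, extending the 95°C incubation to 10 minutes. Keep lysate and pellet together until precipitation.
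3. Spin at 21,000 × g for 10 minutes. Mix 190 µL of supernatant with 19 µL of 3 M sodium acetate and 1 mL of cold 96–100% ethanol.
4. Hold at −20°C for an hour, then spin for 10 minutes at 4°C. Wash with 70% ethanol, dry, and dissolve in 20 µL of water.
5. Clean with an equal volume of AMPure XP beads, and use Illumina DNA Prep with 10 PCR cycles.

Yield and absorbance ratios are unreliable guides. Extracts with low A260/230 ratios often sequence well after bead clean-up. PCR for a 615 bp pncA fragment flags the Xpert failure, but a band doesn't guarantee success: NucleoMag Pathogen extracts give high yields, amplify and pass library checks, yet map poorly.

These comparisons rest on little evidence. Performance on individual low-yield cultures, on direct sputum and with other library kits isn't established.

Before adopting a method, split a few of your own cultures, including a low-yield one, between it and your current method. Run the PCR, and troubleshoot or change method if there is no band. Otherwise, sequence them. Adopt the method only if mapping and depth per read are comparable or better.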